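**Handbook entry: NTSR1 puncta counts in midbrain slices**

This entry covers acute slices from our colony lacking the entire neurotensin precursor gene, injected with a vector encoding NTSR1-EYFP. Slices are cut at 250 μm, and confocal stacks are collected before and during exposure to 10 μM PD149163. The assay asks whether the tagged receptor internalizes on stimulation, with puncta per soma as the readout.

Most people would start with ordinary drug-free recovery, and here that is correct.

1. Confirm the genotype. In normal mice, slicing probably releases neurotensin and depletes surface receptors, which calls for holding slices in 1 μM SR48692 until imaging. These animals have no neurotensin to release.
2. Recover and hold without antagonist, since that ligand is absent.
3. Collect a starting stack in warm ACSF, because some puncta exist regardless.
4. Apply agonist and image every quarter hour for an hour, running untreated slices too so that drift is visible.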